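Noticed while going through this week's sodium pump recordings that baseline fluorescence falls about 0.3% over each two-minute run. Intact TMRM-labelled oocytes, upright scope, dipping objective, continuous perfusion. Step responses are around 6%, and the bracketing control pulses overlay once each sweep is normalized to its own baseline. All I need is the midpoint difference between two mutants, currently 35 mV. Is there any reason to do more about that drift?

No. A 0.3% fall over two minutes is very stable, and probably reflects mild bleaching or washout of residual dye. Spread evenly, it amounts to 0.0025% during a one-second sweep, against a 6% response. Normalizing each sweep handles the baseline change, and your overlaying control pulses show that the response itself is holding steady. This drift could not plausibly produce a 35 mV shift.

Keep the normalization and bracketing pulses, fit each oocyte separately, and report the midpoint difference with its confidence interval. As long as both curves approach their plateaus well enough to constrain the fits, you have what you need. One sentence in the methods will cover the drift.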